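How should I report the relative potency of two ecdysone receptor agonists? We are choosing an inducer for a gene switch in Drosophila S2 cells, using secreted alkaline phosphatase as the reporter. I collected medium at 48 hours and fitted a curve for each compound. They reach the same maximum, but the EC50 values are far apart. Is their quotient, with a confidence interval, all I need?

Secreted phosphatase accumulates, and a slow inducer can go on gaining apparent potency long after a quick one levels out. Your quotient therefore describes 48 hours only. Neither equal maxima nor a narrow confidence interval says how it behaves at other times.

Set up matched plates for an earlier and a later harvest, perhaps 24 and 48 hours. Leave room in the dilution series for a 100-fold shift, and confirm that the early curves have a clear top and bottom. Work out S = EC50(early) / EC50(late) for each inducer. The ratio EC50_B / EC50_A changes by S_A / S_B, so test that factor against one, on a log scale, over independent experiments. Add harvests if it differs.

Also compare onset using an early response transcript, dosing each inducer at its 48-hour EC80. This can reveal a lag, though it cannot explain one.

Your pair may show little drift, and only measuring will tell. If so, quote one ratio for that window. Otherwise, quote each with its harvest time.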